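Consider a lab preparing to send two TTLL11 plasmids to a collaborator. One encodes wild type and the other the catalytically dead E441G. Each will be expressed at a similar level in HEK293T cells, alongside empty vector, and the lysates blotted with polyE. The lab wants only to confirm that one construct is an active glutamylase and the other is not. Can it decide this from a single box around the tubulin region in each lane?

The signal in a box is the sum of everything the antibody stains there. Write it as S = B + T + M, where B is the empty vector background, T is the added signal on α- and β-tubulin, and M is any added signal in the unidentified band between them.

Subtracting background leaves T + M. This is troublesome when T is wanted for a microtubule-binding mutant such as I594W or R601E, because T falls markedly while M persists. In that case, each subunit must be located with its own antibody and the middle band excluded.

Here, however, the only mutant is catalytically dead. E441G adds glutamate to nothing, so T and M are both zero and S = B. Wild type gives S = B + T + M, which exceeds B. Whatever protein the middle band contains, it cannot lift E441G above background, and any added signal it gives with wild type is further evidence of activity.

The single box therefore answers the question. Normalise for loading, and send the plasmids if wild type stands clearly above empty vector while E441G matches it.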